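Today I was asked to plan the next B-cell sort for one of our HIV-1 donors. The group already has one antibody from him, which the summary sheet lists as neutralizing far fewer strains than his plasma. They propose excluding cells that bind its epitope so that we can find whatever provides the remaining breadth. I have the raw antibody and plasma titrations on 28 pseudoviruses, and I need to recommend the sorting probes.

A quick recommendation could discard the very cells we want. If that sheet counts IC50 values, curves that saturate below half inhibition appear negative, and the "remaining breadth" may belong to the same epitope.

I'll fit T/[1 + (m/c)^h] over concentration c, floating plateau T, midpoint m and slope h. Several plateaus around 50% or lower would mean switching the panel to absolute IC20, m × [20/(T − 20)]^(1/h). Otherwise I'll keep IC50. I'll accept only replicated, dose-dependent crossings inside our range.

Support for 20% is sparse, so I need matched controls showing no IC20 for an irrelevant antibody and no new breadth for weak ones. Only their noise justifies raising the line.

Then I'll compare positive calls with plasma and run Spearman against ID50, tying resistant strains as least potent. If calls overlap, the correlation is strongly negative, and antibody-resistant epitope mutants lose plasma sensitivity, I'll recommend probes that select for this epitope. An antibody stuck below 50% cannot deliver his titers, so we would be hunting for stronger relatives. If the patterns still disagree, looking elsewhere makes sense.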